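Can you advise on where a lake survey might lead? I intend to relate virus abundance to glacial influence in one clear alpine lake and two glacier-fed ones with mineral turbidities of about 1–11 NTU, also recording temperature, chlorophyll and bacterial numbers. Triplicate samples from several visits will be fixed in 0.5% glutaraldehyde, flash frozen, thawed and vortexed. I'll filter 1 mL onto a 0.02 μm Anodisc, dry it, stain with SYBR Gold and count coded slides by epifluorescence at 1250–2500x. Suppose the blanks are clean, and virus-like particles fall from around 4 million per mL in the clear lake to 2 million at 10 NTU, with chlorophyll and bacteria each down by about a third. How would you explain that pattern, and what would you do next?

Your count responds to small spots of stained nucleic acid bright enough to see against the filter. If virus abundance were really equal in the lakes, minerals would have to hide half the spots to produce this result. As a rough estimate, 10 NTU might mean 10–20 micrograms of rock flour in your millilitre. As micron-sized grains spread over a couple of hundred square millimetres, that covers a few percent of the filter, perhaps around ten percent for thin flakes. Simple covering therefore falls well short. Mineral specks mistaken for viruses would raise the turbid counts, working against your trend.

Adsorption could concentrate viruses on grains, where they are harder to resolve, or carry them out of the water by settling. Clean blanks would not reveal that. However, you have little loss left for it to explain. A one-third fall in hosts at an unchanged virus-to-bacterium ratio already predicts about 2.7 million per mL. Your 2 million is only 25% below that, a modest difference for a ratio that varies naturally. A counting artefact alone would also give no reason for the independently measured chlorophyll to fall.

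I would read this as a real decline in virus-like particles, most likely because glacier-fed water supports fewer hosts and less viral production. Cold, meltwater dilution and reduced light could all contribute, with attachment to minerals a possible secondary loss. Three lakes cannot separate those linked influences.

Next, I would follow each lake through the melt season to see whether viruses track bacteria and chlorophyll more closely than turbidity, adding bacterial and viral production measurements. To size the mineral contribution, add lake sediment fines to clear-lake water at 10 NTU and count immediately and after incubation, alongside untreated water. I would expect little immediate drop, while an additional later loss would point to particle scavenging.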